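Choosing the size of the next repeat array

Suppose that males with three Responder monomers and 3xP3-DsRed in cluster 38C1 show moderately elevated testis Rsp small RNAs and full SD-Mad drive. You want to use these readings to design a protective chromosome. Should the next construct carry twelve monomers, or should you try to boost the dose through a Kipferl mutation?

The DsRed cassette is still in the allele from which you are estimating the required dose. At this site it masks protection despite elevated small RNAs. Three monomers weaken SD-Mad drive at under twofold overexpression once it is gone, so your readings set no lower limit on array size.

To fix the problem, delete the marker using Cre and flanking loxP sites, rebuilding the allele if it lacks them. Check by PCR for cassette loss and an intact insert. Rescore two or three separately derived excisions in a common background with the marked allele, a Cre-exposed parental chromosome and an unmarked empty insertion. Pair those ratios with small RNA counts from the same genotypes.

Do not assume that Kipferl loss supplies a higher dose. It weakens SD-Mad, but it also affects other repeats, and an increase in testis Rsp small RNAs is unproven. Require replicated testis sequencing in your genotype before using it even as corroboration.

Postpone the twelve-monomer order, and build a larger array only if the excised allele protects less than you need.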